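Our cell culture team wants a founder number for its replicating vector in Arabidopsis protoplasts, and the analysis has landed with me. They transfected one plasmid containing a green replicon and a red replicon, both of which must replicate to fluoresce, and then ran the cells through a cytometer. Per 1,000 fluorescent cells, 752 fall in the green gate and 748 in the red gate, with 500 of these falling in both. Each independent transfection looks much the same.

My plan is to convert the double-positive fraction directly, provided the colours contribute evenly. That conversion fails when one reporter establishes replication less often than its partner, which can happen even on a common backbone. I would then see one gate holding clearly more cells than the other, and I would have to estimate the colour share along with the founder number.

These gates hold 752 and 748. Subtracting the doubles leaves 252 cells that are only green and 248 that are only red, and the other transfections agree. There is no imbalance to correct, so I can carry on with the standard formula.

With f = 0.50, I get λ = 4 artanh(0.50) = 2.2 founders per cell. Dividing by 1 − exp(−λ) gives about 2.5 per fluorescent protoplast. I will obtain the uncertainty by bootstrapping entire transfections and send the team both figures. They describe the average number of detectable lineages under an independent Poisson model, so individual protoplasts may well contain more.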